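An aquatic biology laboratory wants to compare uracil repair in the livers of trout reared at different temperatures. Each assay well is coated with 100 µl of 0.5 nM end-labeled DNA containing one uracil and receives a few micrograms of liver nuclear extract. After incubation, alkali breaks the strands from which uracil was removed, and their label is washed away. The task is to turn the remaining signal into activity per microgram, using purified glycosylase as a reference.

Begin with fully accessible substrate. If each lesion is removed at a rate proportional to enzyme activity x, the fraction surviving a fixed incubation is exp(−Bx). With removable signal A and background C, the reading is

y = A·exp(−Bx) + C.

Each well, however, holds at most 50 fmol of substrate, and extract brings many proteins that bind DNA. In a simple model where they leave only a fraction f exposed,

y = A·[1 − f + f·exp(−Bx)] + C.

Signal loss can now never exceed A·f. More extract raises x but lowers f, so apparent activity can be weak and then decline with load. Purified standards have f = 1 and reveal nothing of this. To use their curve, we must bring f near one by offering the binding proteins other DNA. The procedure follows from that requirement.

1. Supply all reactions, including standards, with herring sperm DNA, initially at 1 µg/ml.

2. Titrate it against the largest amount of liver extract. Select the lowest level at which cleavage peaks and the standards remain unaltered.

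3. Test f by making x very large. Add excess purified glycosylase after the extract and before alkali. Cleavage below that of extract-free wells suggests that f is still less than one.

4. Estimate A, B and C from the standards and invert the first equation to get x = −ln[(y − C)/A]/B. Avoid y near C, where the logarithm magnifies noise.

5. Dilute each extract and report x per microgram where that ratio is constant. A falling ratio calls for another accessibility test. A small, steady ratio on U:A favors trying the faster U:G substrate.

6. Establish specificity with lesion-free DNA, which should stay intact, and uracil glycosylase inhibitor, which should suppress most activity if UNG predominates.

Protein coverage is an inferred mechanism. Inhibition above about 0.5 µg without competitor is only a rough expectation for trout, which steps 3 and 5 let you check.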